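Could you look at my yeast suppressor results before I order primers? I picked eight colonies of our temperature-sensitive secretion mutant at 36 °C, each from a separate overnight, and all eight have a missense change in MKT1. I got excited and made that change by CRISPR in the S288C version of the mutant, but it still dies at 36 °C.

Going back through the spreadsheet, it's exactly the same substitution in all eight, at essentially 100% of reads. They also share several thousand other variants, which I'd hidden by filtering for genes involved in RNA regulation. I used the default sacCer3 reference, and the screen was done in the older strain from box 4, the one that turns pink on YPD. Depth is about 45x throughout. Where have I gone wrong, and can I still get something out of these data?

Hold off on the primers: MKT1 is almost certainly a strain background difference, but your data should be usable. Pink colonies suggest ade2, and with thousands of shared variants, W303 is my bet. Your substitution is probably D30G, where S288C carries the unusual allele. Comparing with sacCer3 made inherited variants look new.

- Remove the RNA regulation filter, call all eight jointly and set aside everything they share. Expect a handful of variants per isolate, and confirm that the other isolates have coverage at those sites.
- Inspect the original secretion gene for reversion or second-site changes.
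- Rank the rest by different alleles recurring in one gene or pathway.
- Plot depth along each chromosome, since extra copies often suppress temperature sensitivity. Your 45x is enough.

Sequence the box 4 parent too, and check that it still dies at 36 °C. Finding the MKT1 change there settles the matter.

Rebuild the best candidates in that parent, because suppression can depend on background. If an isolate has no clear candidate, backcross it to the unsuppressed mutant in the same background, look for 2:2 segregation and sequence pools of suppressed and unsuppressed spores. Keep your CRISPR strain, as it could show whether a real suppressor also needs that MKT1 allele.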